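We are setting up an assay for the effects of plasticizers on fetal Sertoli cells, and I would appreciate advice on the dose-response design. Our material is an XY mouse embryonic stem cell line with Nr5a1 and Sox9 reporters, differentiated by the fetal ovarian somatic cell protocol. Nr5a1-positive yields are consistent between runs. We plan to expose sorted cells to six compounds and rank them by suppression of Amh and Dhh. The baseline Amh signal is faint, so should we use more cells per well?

More cells will not fix this. Faint Amh is expected because your protocol makes ovarian-like cells regardless of the Y chromosome, so your ranking would describe the wrong cell type.

First, change the day 4 medium to include the WNT inhibitor IWR1 at 20 μM. Use that full dose, as lower ones are unvalidated. Keep BMP4 at 20 ng/mL, despite its pro-ovarian reputation, and FGF9 at 2 ng/mL. Retain the early CHIR99021, and preferably use 10% KnockOut Serum Replacement.

Second, sort around day 8 for Nr5a1-high, Sox9-high, PDGFRα-negative cells. Accept a batch only if its Nr5a1-positive cells show more Amh and Dhh, and less Foxl2, than an inhibitor-free control. Confirm with AMH and PAX8 staining, because Sox9 alone overcounts.

Third, check that vehicle-treated cells hold their markers throughout your exposure window. Then run each dilution series across independent differentiations, measure viability in parallel, and rank compounds at concentrations that leave cells alive. This is an unvalidated toxicology model, so confirm leading hits in fetal mouse testis explants.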